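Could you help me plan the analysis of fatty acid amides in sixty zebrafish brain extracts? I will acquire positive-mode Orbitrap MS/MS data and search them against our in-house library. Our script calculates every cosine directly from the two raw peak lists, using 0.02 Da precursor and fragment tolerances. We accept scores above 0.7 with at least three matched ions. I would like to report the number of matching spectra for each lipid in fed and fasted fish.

You can count from your script's output. Extra work is needed when spectra like yours are searched against public repositories with FASST, because most of those hits fail a 0.7 cutoff once they are scored on the raw spectra. Your scores already come from the raw peak lists at your chosen settings, so rescoring would repeat the same calculation.

1. Run all sixty extracts through the script with the same library and settings, so that a match means the same thing in both groups.

2. Keep matches with a cosine above 0.7 and at least three matched ions. List any unreadable files separately, because they were never scored.

3. Look for library entries with very few fragments, such as some sodium adducts, which can't always supply three ions. Within your own data set, it is workable to accept two ions for these if you inspect the spectra by hand. Say where you did so.

4. Join the accepted matches to your sample sheet, and count the spectra for each lipid in fed and fasted fish. Give the number of extracts in each group alongside the counts.

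5. Describe the matches as putative, since isomers and other structures can fragment similarly. Where a lipid has no match, say that none was found, which doesn't prove that the brain lacks it.

6. Confirm the lipids that matter to your conclusions against standards run under identical conditions. Workable criteria are a retention time within 0.1 minutes and, if you can measure it, a collision cross section within 2%.

7. State in your methods that the cosines were calculated from raw peak lists, and give the tolerances and acceptance rules.

Go ahead with the search as planned, and build your table directly from the accepted scores.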